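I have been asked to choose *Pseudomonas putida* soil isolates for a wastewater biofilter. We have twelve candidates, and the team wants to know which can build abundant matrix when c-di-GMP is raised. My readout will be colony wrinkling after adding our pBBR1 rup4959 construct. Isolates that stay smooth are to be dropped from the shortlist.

Each colony grows from a cell that acquired resistance, whether or not the cyclase arrived intact. I could therefore discard a good isolate because of a bad plasmid. One laboratory has reported rearrangement of these constructs after electroporation but not conjugation, so I'll deliver ours by triparental mating, using an *E. coli* donor and a pRK600 helper.

I'll tally textures for 50 or more exconjugants per isolate after 48 hours at 30°C. Before rejecting a smooth candidate, I'll sequence its entire plasmid, cure it by unselected growth, mate afresh, and examine another 50. If they all wrinkle, it stays.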